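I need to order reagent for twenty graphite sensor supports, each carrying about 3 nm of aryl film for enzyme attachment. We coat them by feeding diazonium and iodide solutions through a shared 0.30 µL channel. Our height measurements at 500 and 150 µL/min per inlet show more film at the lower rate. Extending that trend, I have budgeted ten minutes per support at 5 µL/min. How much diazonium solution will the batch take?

Most people would multiply those settings out to 1 mL, but that recipe could leave twenty monolayers. Thickness falls again at low flow, probably because iodine builds up and consumes the aryl radicals.

Before ordering, compare equally long runs at 15, 45 and 150 µL/min per inlet, measuring the same spot. The middle setting gives 0.2 seconds of residence, which is only a tentative optimum. At the winning flow, extend the time until you reach 3 nm. Then order 20 × inlet flow × time. Two hours at 45 µL/min would require 108 mL, plus setup runs.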